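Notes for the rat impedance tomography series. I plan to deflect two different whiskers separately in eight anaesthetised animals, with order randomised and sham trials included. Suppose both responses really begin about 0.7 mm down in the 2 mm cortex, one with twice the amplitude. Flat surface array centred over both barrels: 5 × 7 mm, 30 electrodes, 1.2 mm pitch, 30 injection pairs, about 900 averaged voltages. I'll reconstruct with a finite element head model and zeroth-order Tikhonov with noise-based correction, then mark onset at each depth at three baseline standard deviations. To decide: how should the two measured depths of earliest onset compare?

Let's start with what touches the cortex. The anaesthetic slows and damps responses, saline under the array shunts current, and the array can cool or slightly compress the tissue. The electrodes add contact noise, and the injected current could affect excitability if set too high. These could shift latency, sensitivity or absolute depth, but both whiskers share the preparation, and random order spreads any drift. We would need a markedly local effect, such as a bad contact over one barrel, to separate them.

Next we have the reconstruction. Sensitivity falls with depth, so plain Tikhonov pulls sources towards the surface. Dividing each voxel by its projected noise counters much of that, although some bias may remain. Both sources sit at the same depth under the middle of the array, so they should receive nearly the same bias. Their positions relative to individual electrodes may differ, but that should mostly add scatter across eight placements.

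Now let's double one source. With the same regularisation and noise correction, reconstruction is linear, so we double its depth profile without moving the peak. The stronger response reaches three standard deviations sooner, but the first depth to cross is still the one with the best signal relative to noise. For the depths to diverge, the weaker response would have to stay below threshold until activity had moved substantially into other layers. That could happen with a barely detectable signal, but for clear, steeply rising responses the delay should be only a millisecond or so, as a rough estimate.

So we should expect about the same earliest-onset depth for both whiskers, near 0.7 mm, with their agreement more trustworthy than the absolute value. The stronger response will cross earlier and may span more depths in its first frame, so we should take the centre of that span and keep the reconstruction settings identical.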